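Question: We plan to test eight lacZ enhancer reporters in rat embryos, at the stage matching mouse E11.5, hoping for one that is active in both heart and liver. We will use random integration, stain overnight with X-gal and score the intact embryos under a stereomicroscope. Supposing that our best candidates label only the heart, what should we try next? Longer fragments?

Best answer: You would be rejecting candidates for lack of colour in tissue that has its own colour and a stained neighbour. A signal in such a spot is easily overlooked or credited next door. The blood-rich liver sits directly under the heart, so you could discard the very enhancer you want.

In E11.5 mice, even clear-looking whole mounts can conceal liver staining, probably for this reason. In rats it is only a suspicion, but section your heart-positive embryos before recloning. Take them through graded ethanol and paraffin:alcohol mixtures into paraffin, avoiding xylene, which can dissolve the blue product. Cut 5 µm sections through both organs and view them without counterstain beside a nontransgenic control. Blue within liver cells on at least two sections, in three independent embryos, would show that you already have your enhancer.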